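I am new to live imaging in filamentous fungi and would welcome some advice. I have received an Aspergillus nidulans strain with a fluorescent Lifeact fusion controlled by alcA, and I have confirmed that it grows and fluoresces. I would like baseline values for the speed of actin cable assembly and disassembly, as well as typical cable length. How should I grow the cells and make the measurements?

Most people would reach for glycerol, since it gives moderate alcA expression and works well for GFP-tropomyosin. With Lifeact, even that amount stabilizes cables, and your assembly rate would come out around six times too low.

Use minimal medium containing 2% threonine and 0.01% glucose. Threonine switches the promoter on while the glucose restrains it, so you get less Lifeact than on glycerol. Be exact, as ten times that glucose leaves hardly any signal. Bracket the concentration in your own chambers and settle on the weakest fluorescence you can follow, always with the same inoculum, volume and growth time.

After a night at 28°C, film in that medium at five to ten frames per second for 30–60 s. Using cables that stay sharp, divide length gained or lost by the time taken, and note their length before they collapse. Expect about 0.4–0.6 µm/s in each direction and 2–5 µm. Tangled, slow cables need a touch more glucose.

Few data support this recipe, so look for residual slowing against a separate, glycerol-grown GFP-tropomyosin strain.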